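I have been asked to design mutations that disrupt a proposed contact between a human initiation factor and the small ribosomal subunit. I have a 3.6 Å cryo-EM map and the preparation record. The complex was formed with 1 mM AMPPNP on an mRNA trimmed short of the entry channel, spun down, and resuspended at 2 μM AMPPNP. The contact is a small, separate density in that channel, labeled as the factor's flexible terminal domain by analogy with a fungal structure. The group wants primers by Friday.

A map like this comes from particles that have passed through every solution in the preparation, and they can keep ligands from any of them. Ours met millimolar AMPPNP with an RNA channel standing empty. A nucleotide could have lodged there and survived the spin and dilution. If so, I would be mutating a domain to break a contact we never saw.

The primers therefore depend on the label. I will compare the density with a known nucleotide in the map. AMPPNP is roughly 0.5 kDa, while even a small domain is more than ten times that. If the feature is nucleotide-sized and unconnected, I will fit AMPPNP first, looking for base stacking and positive charge around the phosphates. Then I will cross-validate it against other additives and ions using the half-maps. I also need to see whether the fungal domain is conserved in humans.

If AMPPNP holds up, I will report a probable artifact of assembly at 1 mM and advise against basing mutants on it. There is little precedent, so I will request grids made without that analog.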